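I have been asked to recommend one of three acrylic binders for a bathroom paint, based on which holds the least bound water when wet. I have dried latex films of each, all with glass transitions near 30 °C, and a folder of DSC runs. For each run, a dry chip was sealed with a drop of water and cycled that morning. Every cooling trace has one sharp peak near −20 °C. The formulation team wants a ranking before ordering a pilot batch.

These traces arise as water freezes. Free water crystallizes near −20 °C, while water bound inside the film freezes around −40 to −50 °C or never freezes. Getting inside takes days, so these chips probably never filled, even with cycling. Their bound water could be low by up to half, and unequal shortfalls could reorder my ranking.

I need new runs. I will weigh dry pieces of matching thickness and annealing history, then immerse them in excess deionized water for seven days before loading any pans. Daily weighing of spare pieces will show whether uptake levels off. If it does not, I will label the ranking as a seven-day comparison.

I will seal and weigh the soaked pieces, heat, cool and heat between −60 and 60 °C at 5 °C/min, and integrate the next cooling scan. Bound water is wet mass minus dry mass minus free water, which is the −20 °C peak's heat divided by roughly 290 J/g. I will state that enthalpy and rank per gram of dry polymer. The pilot order should wait.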